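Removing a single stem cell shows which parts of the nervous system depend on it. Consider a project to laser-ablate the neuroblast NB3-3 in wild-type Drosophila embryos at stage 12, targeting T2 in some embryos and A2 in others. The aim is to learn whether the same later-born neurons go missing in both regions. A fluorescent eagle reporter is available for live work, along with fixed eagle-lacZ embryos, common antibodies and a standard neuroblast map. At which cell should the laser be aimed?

In the thorax, the target lies one place further from the midline than it does in the abdomen. An abdominal hemisegment has four Eagle-positive neuroblasts: NB2-4, NB3-3, NB6-4 and NB7-3. A thoracic hemisegment has a fifth, which occupies row three, column three, the very position held by abdominal NB3-3. Firing at that position in both segments destroys two different stem cells with different progeny. The resulting losses could easily be misread as regional variation within one lineage.

The reporter offers no warning, because both neighbours express Eagle. They differ in Msh, also called Drop, which is present in the extra cell and absent from NB3-3 in both regions. Learn the arrangement in fixed material before ablating anything.

1. Stain stage-12 embryos for eagle-lacZ, Msh and Deadpan. Use Deadpan to tell neuroblasts from their progeny.
2. Locate the two Eagle-positive cells at the rear of each hemisegment, NB6-4 and NB7-3, and exclude them. Abdominal NB6-4 is a glial precursor, although it counts among the four.
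3. Among those left, find the one without Msh. This is NB3-3.
4. In T2, find the Msh-positive, Eagle-positive neuroblast immediately medial to it. This is the extra cell. NB2-4 carries the same two markers but lies lateral to NB3-3 in both regions.

Next, test the rule you intend to use for aiming. Apply it to T3 and A1 of one stained embryo and inspect Msh in the two chosen cells. If only the T3 cell is positive, the rule selects different neuroblasts.

The extra cell is provisionally named NB3-4. Other maps use that name differently, so the ablation record should give markers as well as names.

For the live experiment, aim at the usual position in A2. In T2, spare the cell in that position and ablate its Eagle-positive lateral neighbour.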